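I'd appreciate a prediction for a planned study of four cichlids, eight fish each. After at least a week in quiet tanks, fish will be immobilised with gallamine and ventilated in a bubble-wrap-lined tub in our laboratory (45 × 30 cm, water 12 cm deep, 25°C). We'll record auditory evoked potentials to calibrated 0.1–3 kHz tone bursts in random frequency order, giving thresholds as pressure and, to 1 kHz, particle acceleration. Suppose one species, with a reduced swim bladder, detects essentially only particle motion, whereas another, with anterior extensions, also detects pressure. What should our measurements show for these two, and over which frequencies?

Otolith organs respond directly to particle motion, mainly below several hundred hertz. A swim bladder extending towards the ears converts pressure into additional motion, improving sensitivity and widening the frequency range.

Room noise could hide that advantage if it masked both species up to similar thresholds. However, laboratory noise is mostly low in frequency, and evoked potentials need fairly strong tones. Masking might trim the sensitive species' best thresholds, but is unlikely to erase a gap of tens of decibels higher up.

Expect fairly similar thresholds near 0.1 kHz, diverging from about 0.3 kHz. At 0.5–1 kHz, the species with extensions should be more sensitive by roughly 20–40 dB wherever both respond. It should keep responding to around 2–3 kHz, whereas the reduced-bladder species will probably drop out near 0.7–1 kHz.

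Because both occupy the same sound field, the gap should appear in both pressure and acceleration audiograms. Above 1 kHz, you will see the extended range in pressure units only.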